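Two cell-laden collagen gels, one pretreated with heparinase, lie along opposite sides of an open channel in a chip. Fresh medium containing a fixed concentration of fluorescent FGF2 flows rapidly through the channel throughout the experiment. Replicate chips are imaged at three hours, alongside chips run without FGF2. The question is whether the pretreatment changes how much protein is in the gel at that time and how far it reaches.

A profile arises from the source's concentration history, S(t), acting through the material's transport and binding. With soaked beads, each tissue can deplete its own finite supply, so S(t) may differ despite equal loading. Here rapid flow renews one shared source, giving S(t) = S₀ for both gels. Profile differences therefore come from the gels, and the ordinary endpoint comparison holds. Subtract blank-chip background, average intensity in 10 µm strips from the channel edge, and compare areas and fitted decay slopes, paired by chip. Report these as three-hour values.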